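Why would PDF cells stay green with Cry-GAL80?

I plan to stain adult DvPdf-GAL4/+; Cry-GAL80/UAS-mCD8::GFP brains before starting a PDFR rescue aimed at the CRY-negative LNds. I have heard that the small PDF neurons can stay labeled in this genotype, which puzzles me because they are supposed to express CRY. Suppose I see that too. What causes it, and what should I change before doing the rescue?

Expect to see it. With a single Cry-GAL80 copy, DvPdf-GAL4 still labels the PDF-positive s-LNvs and their dorsal projections. The fifth s-LNv and the CRY-positive LNd go dark, branches included. The three or so CRY-negative LNds seem to stay labeled, though that is less secure.

The reason is unsettled. The driver might produce more GAL4 in those s-LNvs than one dose of GAL80 can inhibit, or the Cry-GAL80 insertion might barely be expressed there. The cells are certainly capable of responding to GAL80, because Pdf-GAL80 removes this driver's GFP from them.

You can proceed without knowing the cause.

1. Raise reporter flies with the same insertions and copy numbers as your rescue flies, along with flies lacking GAL80.
2. Stain both for GFP and PDF, and collect images at the same settings, avoiding saturation.
3. Score fibers as well as cell bodies. The evening-cell branches that disappear lie next to the s-LNv projection that stays, so use the PDF channel to tell them apart.
4. Since your rescue needs to exclude the PDF cells, try adding Pdf-GAL80 first. It works on this driver alone, but image the combined genotype to confirm that the s-LNvs are clear and your LNds are labeled. Trust a second Cry-GAL80 copy only if staining shows that it removes the signal.
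5. If a rescue seen with the unrestricted driver disappears with Cry-GAL80, repeat it with Pdf-GAL80 instead. This addresses partial repression in PDF neurons, since antibody-amplified GFP does not prove that PDFR reaches working levels. Rescue that survives Pdf-GAL80 but is lost with Cry-GAL80 points to the two CRY-positive evening cells.

A rescue that persists with one Cry-GAL80 copy cannot be credited to CRY-negative neurons on that basis alone. Start the Pdf-GAL80 cross now, and treat the PDF-positive s-LNvs as targeted until your images clear them.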